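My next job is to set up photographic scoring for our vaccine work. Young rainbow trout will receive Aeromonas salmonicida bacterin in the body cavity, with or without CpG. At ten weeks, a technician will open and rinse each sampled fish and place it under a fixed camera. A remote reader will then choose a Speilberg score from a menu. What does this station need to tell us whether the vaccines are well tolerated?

That menu will mainly tell me about adhesions. At about three weeks, this bacterin commonly leaves pigment spots in trout, and with CpG most fish are distended with fluid, all while scoring low. Week ten is too late to photograph the swelling, so I need a three-week session too, with buffer-injected and uninjected controls at both. The technician must log distension before cutting and fluid before rinsing. I'll add a close-up of the fat beneath the injection site, and give the reader separate 0–3 menus for pigment and adhesions.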